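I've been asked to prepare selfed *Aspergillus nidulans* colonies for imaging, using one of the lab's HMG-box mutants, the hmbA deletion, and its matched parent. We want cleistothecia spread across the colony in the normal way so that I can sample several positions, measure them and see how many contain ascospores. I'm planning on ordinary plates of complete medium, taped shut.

Is there any reason to drop the tape? There would be with an hmbB deletion, where standard plates give only barren or small cleistothecia and deep, unsealed agar allows a few normal-sized ones. But my strain lacks hmbA, and it needs sealing to fruit in the normal distribution. Unsealed plates would largely confine its cleistothecia to the centre and spoil my sampling. I should expect them to be nearly barren even with tape, and record that as the phenotype. I'll pour the usual volume and tape both strains as planned.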